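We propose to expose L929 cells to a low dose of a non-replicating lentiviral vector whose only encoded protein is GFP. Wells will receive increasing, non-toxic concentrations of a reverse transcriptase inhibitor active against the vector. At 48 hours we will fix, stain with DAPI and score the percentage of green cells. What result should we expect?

Review: Scoring by a signal that cells must sustain invites a question, because damaged cells can become undetectable. Impaired tumour T cells, for example, can escape a receptor-binding probe, probably because their receptors are too few or too weak.

That error requires injury to the cells being counted. Mouse hepatitis virus supplies it by fusing and killing L929 cells, leaving dark syncytia that must be found by their clustered nuclei. This vector makes no viral proteins and cannot spread, so that destructive infection never occurs.

Expect the green percentage to fall as inhibitor rises. Divide green cells by total nuclei, set the threshold on unexposed wells, and normalise to vehicle as proposed.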